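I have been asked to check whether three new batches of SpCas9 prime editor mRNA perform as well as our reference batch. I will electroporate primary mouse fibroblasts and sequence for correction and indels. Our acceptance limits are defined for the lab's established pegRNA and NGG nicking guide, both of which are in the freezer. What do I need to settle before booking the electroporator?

If I were choosing a nicking guide for a new edit, I would look for edit-matching guides at NAG as well as NGG, since the usual search can overlook a useful one. But this job compares mRNA batches, and our limits belong to one guide set. Changing guides would make those limits meaningless.

I need equal mRNA doses, one cell preparation and triplicates of each batch, including the reference, plus untreated cells for sequencing background. I will use the guides in the freezer and judge each batch against the existing limits.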